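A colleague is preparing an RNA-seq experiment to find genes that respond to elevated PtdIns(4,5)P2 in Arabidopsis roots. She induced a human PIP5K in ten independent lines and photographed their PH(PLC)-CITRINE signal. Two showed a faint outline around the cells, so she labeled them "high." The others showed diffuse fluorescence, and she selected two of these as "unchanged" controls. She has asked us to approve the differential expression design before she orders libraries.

The "unchanged" group is defined solely by a cytosolic PH(PLC) signal, which is also what a root with a massive PtdIns(4,5)P2 increase can look like. Those controls may be her strongest producers. If both groups accumulate the lipid, the contrast will cancel the very responses she hopes to find. Free sensor in the cytosol offers no reassurance, because native proteins may outcompete it or the lipid may turn over too quickly. The cause remains unsettled.

Before ordering libraries, she should reassign all ten lines from their lipid content.

Grow each line and the parent for about six days, and prepare at least three replicates of three seedlings for both inducer and mock treatment. Label for about 20 hours with 10 µCi of ³²P-orthophosphate per sample. Follow lipid extraction with thin-layer chromatography and phosphorimaging. A collaborator or phosphoinositide mass spectrometry can substitute for local isotope facilities.

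Next, express PtdInsP2 and PtdInsP as shares of total labeled phospholipid. Divide induced by mock for each share and for the PtdInsP2/PtdInsP ratio. Call a line an accumulator when PtdInsP2 and the ratio reproducibly exceed the parent's response and its uninduced levels are parent-like. Twofold is an unvalidated starting threshold, to be revised according to replicate variation.

Then vary dose and duration in the accumulators, confirming that PtdInsP declines as PtdInsP2 climbs. Harvest RNA after the shortest adequate induction, because root defects can emerge within 12 hours. The expression contrast should be induced versus mock in these lines, minus the same response in the parent.

Microscopy can add support if she introduces a differently colored PH(FAPP1) sensor and sees it leave the plasma membrane. That indicates PtdIns4P consumption without quantifying product.

Finally, whole-seedling extracts may understate root changes, and the chromatography does not separate isomers. Her genes should be described as responding to the combined gain of PtdInsP2 and loss of PtdInsP.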